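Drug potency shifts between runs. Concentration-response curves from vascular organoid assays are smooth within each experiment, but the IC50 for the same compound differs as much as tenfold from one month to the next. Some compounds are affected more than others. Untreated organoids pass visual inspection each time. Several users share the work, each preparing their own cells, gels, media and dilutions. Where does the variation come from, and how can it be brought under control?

The likeliest source is differences between users' preparations, especially in the medium and compound dilutions. Smooth curves show only that each run is internally consistent, and organoids can look normal while their drug sensitivity changes. In order of priority, I would address the following.

1. Growth factor activity and protein content may vary. VEGF drive alters sensitivity to pathway inhibitors, while serum and albumin bind some drugs far more than others, which fits the compound-specific shifts. Stem cell vascular cultures can form normal-looking networks even without added VEGF and FGF-2, yet respond differently to some drugs, so a weak stock can go unnoticed. Reserve single lots, use one recipe and add factors from single-use aliquots. Early sprouting is a better check of their activity than final appearance.
2. Delivered doses may differ. Unstable or hydrophobic compounds are lost during storage and aqueous dilution. Have one person prepare serial dilutions in DMSO, freeze single-use sets and keep final DMSO constant, ideally at 0.1%.
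3. The cells may be in different states. Endothelial fraction, size and maturity all affect response. Use one mycoplasma-tested bank within a window of about ten passages, and fix cells per aggregate and dosing day.
4. Gels may differ in stiffness and drug retention. Standardise lot, protein concentration, pH and volume, and include gel volume when calculating doses.
5. Analysis may add apparent shifts. Use one segmentation and fitting method, normalised to vehicle and full inhibition controls on each plate.

Start by refitting the old data together and plotting log IC50 against user, lot and passage. Compounds that shift together by mechanism suggest biology, whereas shifts that follow hydrophobicity or stock age suggest handling. Then have two users with divergent results test one stable and one variable compound on the same day, crossing their organoids, media and dilutions. The shift should follow the responsible component. If it follows the medium, repeat the curves with and without fresh VEGF and FGF-2 to see whether they account for it.

Thereafter, include a reference curve on every plate and accept runs only when its IC50 is within about threefold of the established geometric mean. If drift persists, compare compounds within runs, report potency relative to a reference with the same mechanism, and use at least three independent differentiations.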